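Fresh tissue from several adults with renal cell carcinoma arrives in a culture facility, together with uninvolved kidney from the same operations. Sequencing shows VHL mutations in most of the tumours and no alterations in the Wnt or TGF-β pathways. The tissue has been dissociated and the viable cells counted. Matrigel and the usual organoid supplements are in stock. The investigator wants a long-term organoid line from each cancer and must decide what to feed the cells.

**1. Which medium should be used first, and why can it not be deduced from the mutations?**

Keep EGF, and leave out A83-01 and R-spondin1. The genetics suggests the reverse, since VHL loss induces autocrine EGFR ligands and unmutated Wnt and TGF-β pathways seem to call for the usual supplements. In practice, these tumours generally need added EGF and manage without the other two, which encourage contaminating normal epithelium.

Use Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. These are conventional starting concentrations. Noggin and FGF10 are unnecessary. Include 10 µM Y-27632 during dissociation and for the first seven days. Seed about 20,000 cells per 40 µL dome of over 75% Matrigel, and split 1:2 to 1:3 every two to three weeks.

**2. How can the investigator establish which omissions favour these tumours?**

Make a rich medium by adding back A83-01, R-spondin1, noggin and FGF10, then prepare versions that each lack a single factor. Plate equal numbers of tumour cells and normal cells separately in every version. At two weeks, calculate for each sample:

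Ratio = organoid count without the factor ÷ organoid count in rich medium.

Drop factors whose tumour ratio remains close to one, particularly when the normal ratio falls. The normal cultures are essential, because tumour cultures alone show only what is dispensable. Inspect shape as well, since removing SB202190 can turn organoids hollow and cystic. Finally, carry the combined omissions through several passages, as one factor may have been covering for another.

**3. What shows that the resulting lines are cancer?**

Their histology, mutations and copy number should match the original tissue. In clear cell cases, follow 3p loss and any VHL mutation over time, treating a shrinking mutant allele fraction as a sign of normal takeover. These checks matter because the medium's advantage is inferred from separate cultures. Retest requirements for rare subtypes, and do not assume they apply to childhood tumours.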